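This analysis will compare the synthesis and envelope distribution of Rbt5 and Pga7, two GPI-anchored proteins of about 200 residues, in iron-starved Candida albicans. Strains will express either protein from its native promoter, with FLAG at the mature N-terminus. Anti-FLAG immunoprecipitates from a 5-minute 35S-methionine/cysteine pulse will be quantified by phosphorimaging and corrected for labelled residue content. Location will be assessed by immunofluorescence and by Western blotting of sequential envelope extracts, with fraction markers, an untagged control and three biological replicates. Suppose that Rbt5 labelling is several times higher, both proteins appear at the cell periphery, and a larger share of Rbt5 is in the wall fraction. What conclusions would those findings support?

A newly made Rbt5 or Pga7 molecule enters the endoplasmic reticulum, loses its signal peptide, folds and receives a GPI anchor. It is then glycosylated and exported, either staying in the membrane or becoming linked to wall glucan. FLAG could disturb this journey, but it would have to affect the two proteins very differently to create the contrast. A short tag at the mature N-terminus preserves both targeting signals, and peripheral staining argues against major retention. Haem transfer activity is untested, but these comparisons do not depend on it.

Meanwhile, the cell could encounter iron during transfer into labelling medium. A brief transfer and five-minute pulse in iron-limited medium should leave its established starvation response intact. The pulse also ends before much new protein can be degraded or locked into the wall, so labelling mainly reflects synthesis, with differences in methionine and cysteine content already corrected.

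The findings would support the conclusion that iron-starved cells synthesize Rbt5 several times faster than Pga7, that both reach the envelope, and that Rbt5 is proportionally more wall-associated. They would not by themselves establish steady-state abundance, distinguish transcriptional from translational control, or demonstrate haem transfer between the proteins.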